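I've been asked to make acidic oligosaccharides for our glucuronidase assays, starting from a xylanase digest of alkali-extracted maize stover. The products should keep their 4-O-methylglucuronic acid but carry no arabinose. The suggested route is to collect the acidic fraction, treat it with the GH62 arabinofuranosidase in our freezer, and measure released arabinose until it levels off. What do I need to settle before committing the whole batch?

A plateau would only tell me that release has stalled. There is a grass xylan fragment in which a GH62 leaves arabinose attached, with methylglucuronic acid one xylose along towards the reducing end. It does debranch a fragment with a bare xylose between the two. That enzyme also leaves adjacent arabinoses, whereas at least one GH51 handles both resistant arrangements. My acidic fraction could contain just these troublesome pieces.

I'll pilot GH62 and GH51 in separate tubes, each at 2 μM for 24 h at 21 °C, beside an enzyme-free tube. Other groups' results are mixed, so known fragments with isolated and adjacent arabinoses get the same treatments, as does a characterised acidic one. I'll follow each starting peak. I can't assume the pattern extends to unmethylated acid, or to acid on the non-reducing side, so I'll check any such fragments individually.

Arabinose and xylose weigh the same, so I'll verify the products by tandem mass spectrometry, with NMR if needed. I'll scale up whichever digest demonstrably removes the arabinose and retains the acid.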